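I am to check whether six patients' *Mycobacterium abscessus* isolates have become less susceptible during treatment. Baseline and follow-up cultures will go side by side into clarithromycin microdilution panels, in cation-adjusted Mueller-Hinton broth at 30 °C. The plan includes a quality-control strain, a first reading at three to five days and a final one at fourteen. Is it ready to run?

Inducible resistance is the obvious worry, but the fourteen-day reading covers it.

I notice that the comparison relies on one way of growing the cells. That misleads when a resistance shows under other conditions but stays hidden in those chosen. It happens in this species with durlobactam, where PonA1 loss can lift the agar MIC more than sixteenfold while the broth MIC barely moves. The cause is unknown, but that drug needs agar dilution.

My drug, however, is clarithromycin. Its main resistance routes, 23S rRNA mutation and inducible ribosome methylation, both show clearly in broth, and its breakpoints are defined for this method. The durlobactam finding gives me no reason to abandon it.

I will run the panels as written, confirm that the controls pass, and carry initially susceptible isolates through to day fourteen. Then I will compare each pair and report against the standard breakpoints.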